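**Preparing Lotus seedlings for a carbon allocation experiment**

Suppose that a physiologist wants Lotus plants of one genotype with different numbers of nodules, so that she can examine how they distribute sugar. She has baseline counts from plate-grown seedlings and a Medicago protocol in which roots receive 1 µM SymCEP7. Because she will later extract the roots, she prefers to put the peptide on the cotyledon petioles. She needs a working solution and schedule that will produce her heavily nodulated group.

The concentration must be chosen afresh for the shoot. Copying the root recipe could leave her intended high group with fewer nodules than the controls. In Medicago, petiole treatment is stimulatory between 10 pM and 10 nM, apparently neutral at 100 nM, and inhibitory at 1 µM, where nodules also form late. The greater sensitivity probably arises because the peptide reaches its shoot receptor without crossing the root endodermis. The inhibition itself is unexplained.

For Lotus, 10 nM is a suitable starting dose, but the point at which inhibition begins is unknown. Prepare water and seven tenfold dilutions spanning 1 pM to 1 µM, allowing about 24 seedlings for each. Apply 10 µl to the petioles and replenish daily for five days, keeping the liquid off the agar. Begin at or before inoculation. The two-day lead required for roots is unnecessary.

Score nodules early and again at day 14. Test each concentration separately against water, since a single trend would conceal a reversal. Confirm the chosen dose in an independent run before producing plants for extraction.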